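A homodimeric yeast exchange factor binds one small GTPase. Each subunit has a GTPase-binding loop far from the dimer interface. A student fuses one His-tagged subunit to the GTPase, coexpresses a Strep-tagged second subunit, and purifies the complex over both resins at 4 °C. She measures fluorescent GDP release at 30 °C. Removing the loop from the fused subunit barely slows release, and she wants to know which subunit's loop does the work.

**1. What would most people try first, and why does it fall short?**

They would compare rates and call the fused subunit's loop dispensable. But two tags establish composition only at capture. Contacts with the GTPase may hold the whole assembly together, so even this distant deletion can release the unfused subunit. That subunit still has its loop and forms wild-type homodimers, which may act on the GTPase in trans, as separate molecules. An essential loop could then look unnecessary.

**2. What should she do before interpreting the rate?**

She should prepare wild type, both single deletions and the double deletion, with GTPase alone and unfused mixtures as controls. She should run early and late Strep fractions on a gel and pool only early, stoichiometric ones. Homodimers carry two Strep tags and elute later, so excess unfused subunit there is a warning. She should then gel-filter cold and assay promptly, since purified material can separate again.

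Above all, she must examine every construct by size exclusion with multiangle light scattering at 30 °C in assay buffer, looking for free dimer and assemblies near twice the expected mass. Elution position is unreliable with flexible tails, and a stable wild type cannot vouch for a mutant.

Finally, she should compare nucleotide binding, release and turnover with the controls. Disagreement between assays, or resemblance to the unfused wild-type mixture, raises suspicion.

**3. What can she then conclude?**

Near-normal release shows dispensability only if that construct remains one species of the correct mass. If both single mutants stay intact without exchanging subunits, she can compare them directly. Otherwise she should rely on whichever is intact and report unstable preparations as mixtures, in which even slow release could reflect disassembly. Finding free dimer does not prove rescue. Titrating wild-type dimer into the double deletion would test whether it is plausible.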